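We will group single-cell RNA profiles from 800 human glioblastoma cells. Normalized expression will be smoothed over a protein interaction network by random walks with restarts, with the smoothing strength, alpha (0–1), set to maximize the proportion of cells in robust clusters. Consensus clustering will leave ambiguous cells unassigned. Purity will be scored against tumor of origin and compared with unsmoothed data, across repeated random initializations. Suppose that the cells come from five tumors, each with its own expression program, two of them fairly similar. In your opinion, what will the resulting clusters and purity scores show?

The step I'd examine first is tuning alpha, because it rewards stability, and merging your two similar tumors could be very stable. However, the walk averages across genes within each cell and never borrows from other cells. To erase a tumor's identity, it would have to cancel differences across many network neighborhoods. Broad expression programs and copy-number changes should survive moderate smoothing. Near alpha of 1, all profiles collapse toward the same network-determined pattern, which offers little to cluster robustly. A merger is possible but unlikely, and your purity score would expose it.

The handling steps also leave marks. Dissociation induces stress genes, and tumors processed separately carry batch signatures that smoothing can retain. These could flatter purity, but they are usually smaller than differences between glioblastomas and enter both analyses.

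I expect clusters that largely follow the five tumors, with some tumors perhaps split into subclusters. Most mixed or unassigned cells should come from the similar pair, along with any nonmalignant cells. Purity should be high with or without smoothing and consistent across initializations. Smoothing will probably assign more cells at equal or modestly better purity, so report assignment rate and cluster number alongside it.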